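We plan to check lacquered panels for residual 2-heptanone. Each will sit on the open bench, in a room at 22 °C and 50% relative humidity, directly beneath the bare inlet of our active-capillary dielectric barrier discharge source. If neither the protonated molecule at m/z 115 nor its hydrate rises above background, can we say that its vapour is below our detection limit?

The usual worry is vapour sticking to transfer tubing, but you have none.

A missing peak also raises the question of whether the procedure changed the molecule. In some enzyme assays, added iron replaces a fragile peroxide product with an isomer, probably by breaking its oxygen–oxygen bond.

Your source can destroy its target too, but that takes very dry gas. With a few ppm of water, protons can come from m/z 29, probably N₂H⁺, and this transfer, rather than NO⁺ adduct formation, dominates. Small ketones fragment almost completely, giving what look like collision-induced spectra, and would falsely appear absent.

Your inlet, however, draws room air holding over ten thousand ppm of water. Protonated water and its clusters do the ionising, gently enough to leave the ketone mainly intact. So yes, read the result in the ordinary way. Follow 115 and the hydrate at 133, subtract the room background, and report the vapour as below your detection limit.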